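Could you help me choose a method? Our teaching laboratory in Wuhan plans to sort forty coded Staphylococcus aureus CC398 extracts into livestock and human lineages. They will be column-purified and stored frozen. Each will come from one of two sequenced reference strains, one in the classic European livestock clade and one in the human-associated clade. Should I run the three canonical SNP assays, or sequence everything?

Run through what could go wrong first. You would be letting a test for one form stand for a whole category, and such tests overlook members that lack the recognised feature. RNA sequencing that captures only monophosphate ends, for instance, cannot see a cut's original hydroxyl end.

For that to matter, an unrecognised form has to be in the sample. Among Chinese farm isolates it can be: a separate animal-adapted CC398 clade types as human, and identifying it takes a tree with regional animal genomes.

Your extracts, however, have only two possible sources, both already placed by sequencing, and the SNPs distinguish exactly those two clades. Run the three assays with your usual controls, and label each tube livestock or human as called.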